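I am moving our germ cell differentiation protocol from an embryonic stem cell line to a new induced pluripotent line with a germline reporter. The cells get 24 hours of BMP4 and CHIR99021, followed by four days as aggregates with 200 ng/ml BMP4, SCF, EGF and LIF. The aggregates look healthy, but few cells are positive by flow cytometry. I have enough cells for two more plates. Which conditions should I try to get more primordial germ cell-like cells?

Spend those plates on less BMP4, including none. Raising the dose is tempting because germ cell specification depends on BMP, but your cells have already received it alongside a WNT agonist. In some lines, more BMP4 after that step suppresses induction, and zero is the best aggregate dose.

1. Keep the first 24 hours unchanged.
2. Split the cells into aggregates with 0, 10, 50 and 200 ng/ml BMP4, giving every dose the same number of wells. Use the second plate for an independent repeat.
3. Set gates with undifferentiated and reporter-free cells. Never use the BMP4-free aggregates as the negative control, since they may hold your best population.
4. On day 4, compare both the positive fraction and the yield, which is that fraction multiplied by live cells per aggregate.
5. Check sorted cells for SOX17, TFAP2C, POU5F1 and NANOS3, with reduced SOX2.

If every dose does poorly, remove other additives singly before increasing anything. The evidence for omitting BMP4 is thin, so let your own repeated titration decide.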